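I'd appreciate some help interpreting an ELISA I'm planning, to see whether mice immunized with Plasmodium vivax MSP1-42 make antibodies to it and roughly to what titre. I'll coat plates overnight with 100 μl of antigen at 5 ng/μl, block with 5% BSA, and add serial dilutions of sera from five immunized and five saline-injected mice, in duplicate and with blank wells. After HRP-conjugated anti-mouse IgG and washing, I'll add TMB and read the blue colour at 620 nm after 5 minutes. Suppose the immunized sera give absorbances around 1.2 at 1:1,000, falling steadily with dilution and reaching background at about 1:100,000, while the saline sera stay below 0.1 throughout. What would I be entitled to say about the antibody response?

HRP converts TMB into a blue product that you can read at 620 nm without stopping the reaction. The colour reflects the amount of bound IgG until substrate runs short or the signal saturates. A plateau by five minutes would show up as similar high readings across successive dilutions. Yours start at a moderate 1.2 and fall steadily, so the assay is responding to antibody concentration. Besides, the endpoint titre comes from the faintest wells, where substrate is plentiful.

You could therefore say that immunization induced a strong IgG response to the MSP1-42 preparation, with no appreciable reactivity in the saline controls. The endpoint titre lies in the tens of thousands, approaching 1:100,000. Since that dilution is already at background, the formal endpoint is the last dilution before it that exceeds your cutoff, such as the saline mean plus three standard deviations. Average the duplicates, assign a titre to each mouse, and report the geometric mean and range for the five animals.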